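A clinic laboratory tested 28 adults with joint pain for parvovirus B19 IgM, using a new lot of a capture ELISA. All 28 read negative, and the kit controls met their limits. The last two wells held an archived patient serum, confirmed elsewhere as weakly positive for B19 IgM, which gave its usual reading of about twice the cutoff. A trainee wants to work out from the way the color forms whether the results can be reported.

The archived weak serum read positive on this plate. Color in a patient well behaves roughly as a product:

Signal above background ∝ capture × specific IgM × antigen × detection antibody × enzyme.

A biotinylated IgM control binds streptavidin-enzyme directly, so the three middle factors drop out. It can therefore pass while failed antigen or detection antibody makes every patient negative.

The archived serum, however, depends on every factor. Its usual signal shows that the shared reagents worked, whatever the kit controls contain. Report all 28 as B19 IgM not detected.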